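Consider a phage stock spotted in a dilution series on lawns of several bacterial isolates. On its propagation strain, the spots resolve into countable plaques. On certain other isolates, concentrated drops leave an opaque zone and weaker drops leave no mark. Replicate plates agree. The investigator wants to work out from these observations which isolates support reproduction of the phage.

Begin with how each mark forms. A concentrated drop delivers many particles, along with anything else in the lysate. Lysis from without, abortive infection, depolymerases and bacteriocins can all alter the lawn without yielding progeny. Productive infection can alter it too. A zone is therefore compatible with either answer.

A plaque starts from one particle. Let R be the average number of successful new infections arising from each infection. After n cycles, infections have multiplied by roughly R^n. Net reproduction requires only that R exceed one. Visibility also requires enough cycles and enough spread through agar before the lawn matures. A phage can meet the first condition and fail the second, so absent plaques are also compatible with either answer. Replicate plates repeat the same limitation.

What separates the cases is the number of infectious particles, which can rise only through reproduction. The procedure follows from this.

1. Hold every zone-only pair as undetermined and move it into exponential broth culture, where mixing removes the need to spread through agar.
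2. Add about 0.1 phage per cell and measure the starting titre, T0. Few cells then receive multiple particles, and the inoculum is small enough for progeny to stand out.
3. Shake for 24 hours at a suitable growth temperature, remove the cells, and measure T24. Make both titrations on the propagation strain, where particles can be counted.
4. Run the isolate alone to reveal resident phages, phage in cell-free medium to measure background change, and phage with its propagation strain to confirm that amplification works.
5. Calculate A = log10(T24/T0) in at least two independent experiments in duplicate. Accept a reproducibly positive A exceeding titration error and background change, and repeat marginal results.
6. Count accepted pairs as hosts identified in broth. Describe the rest as showing no detectable amplification under these conditions.

Because A measures phage production, any claim about suppressing bacterial growth needs separate killing curves.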